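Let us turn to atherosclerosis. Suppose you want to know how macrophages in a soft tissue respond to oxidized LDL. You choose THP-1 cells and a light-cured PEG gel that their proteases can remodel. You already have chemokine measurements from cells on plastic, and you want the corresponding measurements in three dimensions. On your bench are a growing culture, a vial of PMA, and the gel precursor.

Which do the cells meet first, the PMA or the precursor? Most of us would pick PMA, since making one batch of macrophages promises identical gels. But calling a polymerization cell-friendly only makes sense for a particular cell state. THP-1 monocytes can come through it well while macrophages lifted from plastic die. We suspect radical damage, although that remains unproven.

So the gel comes first. Suspend five million monocytes per milliliter, and with 2 mM LAP, illuminate thin gels for two minutes at 365 nm and 10 mW/cer². Only then give them 200 nM PMA for 72 hours. Wash at least twice, replace the medium with PMA-free medium, and add your lipoprotein.

Not every lab sees the same benefit, and you cannot assume it extends to primary cells or stiffer gels. Test it yourself by counting living and dead cells after one, three, and seven days. Recover some cells and ask whether their CD11b and CD68 look like those of conventional macrophages. Finally, report your chemokines per viable cell.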